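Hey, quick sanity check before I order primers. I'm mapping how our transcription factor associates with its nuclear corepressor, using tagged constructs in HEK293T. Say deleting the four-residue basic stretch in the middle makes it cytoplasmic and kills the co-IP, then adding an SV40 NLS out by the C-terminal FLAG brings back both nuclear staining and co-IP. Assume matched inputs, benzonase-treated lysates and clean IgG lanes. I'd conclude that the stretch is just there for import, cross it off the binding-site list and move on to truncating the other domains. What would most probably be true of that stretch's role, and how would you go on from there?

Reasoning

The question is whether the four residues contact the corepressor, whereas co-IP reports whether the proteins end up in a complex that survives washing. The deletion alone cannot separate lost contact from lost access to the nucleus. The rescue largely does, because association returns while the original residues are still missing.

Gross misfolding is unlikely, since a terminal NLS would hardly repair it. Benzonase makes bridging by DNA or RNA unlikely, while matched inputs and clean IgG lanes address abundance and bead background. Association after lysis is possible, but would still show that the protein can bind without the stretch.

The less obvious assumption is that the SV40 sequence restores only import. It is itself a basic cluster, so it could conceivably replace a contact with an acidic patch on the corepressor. Does anything in the design exclude that? A short motif on an exposed tail may still reach its partner, and matched inputs, benzonase and IgG lanes would look the same either way. The stretch very probably drives import, but the rescue leaves its binding role unresolved, so keep it on the list.

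Changing all four residues to alanine wouldn't help, since that also kills import and needs the same rescue. You need a mutant that gets into the nucleus by itself. In the classical K(K/R)X(K/R) core, importin relies on the first, second and fourth residues, which leaves the third free to vary.

Order primers changing only that third residue, once to alanine and once to something milder, with no added NLS. Confirm nuclear staining, then run the co-IP beside wild type and the deletion. A nuclear mutant that loses association implicates the stretch beyond import. If both still associate, you have learned only that this position tolerates those changes, because the other basic residues could do both jobs.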